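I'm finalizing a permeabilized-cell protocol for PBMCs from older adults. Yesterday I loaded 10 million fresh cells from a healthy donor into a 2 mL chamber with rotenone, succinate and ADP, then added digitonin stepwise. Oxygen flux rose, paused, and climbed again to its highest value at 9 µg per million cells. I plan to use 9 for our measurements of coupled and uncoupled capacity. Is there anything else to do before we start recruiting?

Yes, test lower doses in the complete assay. The two rises you saw are typical of PBMCs, and the top of that curve is enough digitonin to drive uncoupled capacity (E) below ADP-stimulated capacity (P). In healthy PBMCs they should roughly match.

Give separate chambers 2, 3, 4, 5 or 6 µg per million cells along with pyruvate and malate. After about 15 minutes, add ADP, glutamate and succinate to read P. Titrate FCCP carefully to read E, leaving out oligomycin, which can lower it. Correct both for the flux left after rotenone and antimycin A.

Keep the dose that brings E/P closest to 1 while both rates remain high. E above P suggests that some cells still exclude ADP. E below P suggests excess detergent, provided you have not overshot with FCCP. A drop in both means excess at any ratio.

Match the pilot's delay after blood collection to your study's, within 24 hours, since stored cells become more sensitive. This advice comes from one laboratory's experience, so repeat it with a few healthy donors.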